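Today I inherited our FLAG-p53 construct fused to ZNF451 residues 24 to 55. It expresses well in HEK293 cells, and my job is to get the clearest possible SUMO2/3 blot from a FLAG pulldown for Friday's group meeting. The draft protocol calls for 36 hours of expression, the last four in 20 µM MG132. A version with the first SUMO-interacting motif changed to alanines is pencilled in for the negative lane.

These bands are built from free SUMO2/3, which gets tied up elsewhere when proteasomes stall. That probably explains why MG132 can cost me signal, so I am crossing out the treatment. The alanine mutant also needs its second motif mutated, or it may still modify p53 in cells.

Other groups' experience with the inhibitor is mixed, which means I should check ours. I will dose spare wells and compare SUMO2/3 divided by FLAG in the pulldowns. Unless the drug clearly wins, Friday's blot comes from untreated cells.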